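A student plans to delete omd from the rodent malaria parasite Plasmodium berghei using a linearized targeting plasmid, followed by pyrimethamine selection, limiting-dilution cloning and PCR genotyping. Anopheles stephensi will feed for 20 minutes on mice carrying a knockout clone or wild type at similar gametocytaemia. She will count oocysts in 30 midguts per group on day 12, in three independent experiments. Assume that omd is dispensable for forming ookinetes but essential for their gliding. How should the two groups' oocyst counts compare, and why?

I picture what has to happen between the feed and the count. Gametes fuse in the blood meal, and the zygotes become ookinetes over roughly a day. Each ookinete must then move out of the meal, cross the peritrophic matrix and midgut epithelium, and settle beneath the basal lamina. That journey depends on gliding, so a normally formed but immotile ookinete is stranded.

What else differs between the groups? The knockout has been through transfection, drug selection and a single-cell bottleneck that the wild type has not, so an unrelated defect would not cancel. The familiar one, loss of gametocyte production during passage, is largely covered by matching gametocytaemia. A hidden fertility defect remains possible, but it is unlikely and could only lower a count already expected to be near zero. To overturn the prediction, a second change would have to restore gliding without an essential protein, and growth in mouse blood does not select for that. A second clone or complementation would strengthen attribution to omd without changing what I expect.

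I also wonder whether immotile ookinetes could become oocysts anyway. They may retain the ability to transform, but feeding delivers them to the wrong side of the gut wall. Passive passage through damaged epithelium would have to be common to close the gap, and it should be rare at most. Those left in the lumen will be digested or excreted long before day 12.

I expect no oocysts, or only a very rare one, in the knockout group in all three experiments. Most wild-type-fed mosquitoes should be infected, with roughly tens to hundreds of oocysts per midgut depending on the feed. Both prevalence and intensity should collapse because the knockout ookinetes form but cannot reach and cross the midgut epithelium.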